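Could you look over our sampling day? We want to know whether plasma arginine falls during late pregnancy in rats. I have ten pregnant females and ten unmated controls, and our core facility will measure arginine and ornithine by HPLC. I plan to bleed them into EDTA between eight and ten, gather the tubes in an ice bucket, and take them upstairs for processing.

Bring the centrifuge downstairs and spin each tube as soon as it is drawn. Pipette off the plasma, quick-freeze it, note the elapsed time, and store it at −80°C. Have the core deproteinize promptly after thawing.

My concern is arginase, which turns arginine into ornithine and urea. It probably explains why mouse blood left on ice for two hours can yield arginine under 20 µM and ornithine over 150 µM, even from a clean draw. That is a loss of roughly four fifths of the arginine, enough to bury a modest pregnancy effect.

The evidence is preliminary, and rats may not lose arginine as quickly. If you need to batch, first split blood from several pregnant and several control animals. Separate one portion immediately and the other after your longest wait. Batch only if the discrepancy is small beside the change you hope to detect.

Finally, examine each rat's values before averaging. Very low arginine with high ornithine and an ordinary sum suggests conversion and calls for a fresh, promptly separated sample.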